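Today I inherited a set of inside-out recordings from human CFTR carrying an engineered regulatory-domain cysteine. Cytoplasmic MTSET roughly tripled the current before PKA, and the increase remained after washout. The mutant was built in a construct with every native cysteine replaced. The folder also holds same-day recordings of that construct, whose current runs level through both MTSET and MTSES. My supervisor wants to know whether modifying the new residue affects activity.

A lasting threefold rise would worry me in C832A. That background keeps other native cysteines, gains two- to threefold from MTSET with or without PKA, and is strongly and irreversibly inhibited by 50 µM MTSES. There, tripling would say nothing about an added cysteine, whereas a responsive regulatory-domain site might rise ten- to twentyfold before PKA.

My channel has no native cysteines, however, and its parent ignores both reagents. Background responses vary among laboratories and need checking locally, but the same-day traces already provide that check. I can read these recordings in the ordinary way.

1. I'll subtract leak and measure the baseline in ATP alone, looking for at least three steady minutes so that drift does not distort the answer.
2. I'll confirm that the current reached a plateau in MTSET, since an unfinished reaction would understate the effect.
3. I'll measure the current after washout, with ATP still present. Persistence is what I expect from covalent attachment.
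4. I'll calculate F = I(after MTSET)/I(ATP alone) for each patch, then summarize the spread and run the usual comparison with the controls.
5. Wherever the recording ends with PKA, I'll also calculate A = I(after MTSET)/I(after PKA). This shows how far modification takes the channel toward its phosphorylated activity.

Provided the increase holds across patches, I'll tell my supervisor that modifying the engineered cysteine raises current about threefold. No background correction is needed. MTSES also remains available for a follow-up, because this parent tolerates it.

That answers the question I was given. Whether the original side chain normally holds the channel closed is a separate matter, since an adduct can disturb its neighbors. If we want to pursue that, I'll make the alanine substitution.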